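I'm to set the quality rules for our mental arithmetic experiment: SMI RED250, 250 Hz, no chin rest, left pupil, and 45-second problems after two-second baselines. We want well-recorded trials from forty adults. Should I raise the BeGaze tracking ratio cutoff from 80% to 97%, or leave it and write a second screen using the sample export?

The first option tightens a threshold without changing what is measured. That only catches faults the measure can see. Anything booked as acceptable gets through however high I set the bar.

In BeGaze, a lost pupil can be booked as a blink. I could reach 97%, call the trials nearly complete, and still be keeping some with enormous holes.

Since SMI's ratio ignores blink time, and its blinks apparently have no length limit, I'll write the script. It will compute left-eye coverage before smoothing, counting only positive diameters without blink labels, and reject trials with poor coverage or any blink over 5,000 ms. A bad baseline spoils the whole corrected trial, so there I'll start by requiring 200 valid samples and no blink over 500 ms.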